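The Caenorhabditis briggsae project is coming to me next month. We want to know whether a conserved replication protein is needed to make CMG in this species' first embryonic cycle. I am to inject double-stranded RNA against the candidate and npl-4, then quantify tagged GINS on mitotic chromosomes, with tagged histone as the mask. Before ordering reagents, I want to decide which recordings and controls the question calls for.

In C. elegans, depleting SLD-2 can leave hardly any mitotic CMG even with unloading blocked, although SLD-2 is an activator working after GINS and CDC-45 recruitment. If its relative behaves likewise, my endpoint could pass off an activator as an assembly factor.

First I need verified knockdowns. If injection depletes poorly, one option is a GFP-tagged candidate, RNA against GFP and mCherry reporters, with disappearance of GFP as the check.

The essential change is to record each embryo continuously from meiosis II anaphase through mitosis. I will borrow 10-second intervals and 24 °C as starting settings. Beside the candidate I will run npl-4 RNAi on its own and combined with depletion of the DNSN-1 or SLD-2 orthologue.

Those controls decide whether the logic transfers. I am looking for late decondensation with chromosomal GINS after SLD-2 loss, and no detectable chromosomal GINS after DNSN-1 loss. If decondensation is powered by DNA unwinding, which is the explanation I favour, I should expect a delay in both, so timing alone will not classify anything.

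If the candidate shows GINS early and loses it later, I will give up the mitotic number and try the condensed chromosomes of the female pronucleus. Provided the controls separate, GINS held throughout a delay would point to activation. A delay without it would suggest assembly, as long as MCM-2-7 loads normally.

For activation I also want CDC-45 on those chromosomes and weaker early EdU labelling. The roughly fourfold fall without C. elegans SLD-2 is only a guide, and low labelling suits either defect. I will test whether perm-1 knockdown admits EdU here, and verify the nominal 20 mM, a thousandfold above cell-culture use, before a 10-minute pulse. Repeating the depletion in an mcm-10 deletion could then expose overlapping activators, through a longer delay and less synthesis despite continued recruitment.

I will order the control templates first and classify the candidate only after filming them.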